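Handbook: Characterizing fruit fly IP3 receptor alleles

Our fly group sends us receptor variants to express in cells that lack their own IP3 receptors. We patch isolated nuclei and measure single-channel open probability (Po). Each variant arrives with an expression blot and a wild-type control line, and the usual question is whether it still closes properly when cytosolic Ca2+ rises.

Most people would start with 5 mM Na-ATP for vigorous activity. Without Mg2+, that saturates human type 1 receptors and can completely conceal defective Ca2+ inhibition, even if IP3 is varied. The evidence concerns one human site, so test both ATP levels here.

1. Measure the fly receptor's free ATP EC50, because the human value, about 150 µM, may not transfer.
2. Compare genotypes near that EC50, Mg-free, with 1 µM IP3. Avoiding saturation matters most. The human equivalent is 100 µM ATP.
3. Use a chelator, and recalculate and measure free Ca2+ at each ATP level, because ATP binds Ca2+.
4. Sample 0.05 to 300 µM Ca2+, or higher, since lowering ATP can shift the curve rightward. Concentrate replicates where wild-type Po falls.
5. Repeat at 5 mM ATP to test ATP dependence, and confirm differences at 10 µM IP3.
6. Omit IP3 to exclude unregulated opening.
7. Fit activation and inhibition separately, because selectively weakened inhibition raises the falling limb while leaving activation unchanged.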